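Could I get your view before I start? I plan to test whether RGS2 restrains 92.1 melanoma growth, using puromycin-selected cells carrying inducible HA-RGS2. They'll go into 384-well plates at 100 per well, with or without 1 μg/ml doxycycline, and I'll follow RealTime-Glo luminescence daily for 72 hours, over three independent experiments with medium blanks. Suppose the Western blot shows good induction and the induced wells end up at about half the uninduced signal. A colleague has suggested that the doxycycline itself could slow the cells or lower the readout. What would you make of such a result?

Let's follow one cell through the experiment. It is trypsinised, waits in suspension and lands in a well with about 99 others. It spends some hours attaching, then divides perhaps twice in three days, so it never gets crowded or short of food. Throughout, it reduces the RealTime-Glo prosubstrate, and the light reports how many cells there are and how active each is. It cools briefly at each reading, but so does its uninduced neighbour.

Now we add doxycycline. Within hours the cell makes RGS2, which can obstruct mutant Gαq's contact with its effectors even without speeding GTP hydrolysis. The drug also reaches the mitochondrial ribosomes, so our colleague has a real mechanism. At 1 μg/ml, however, inhibition is partial, and the cell keeps its existing respiratory complexes until turnover and division dilute them. It also has glucose to fall back on. To halve the signal, the drug would have to cost it roughly one of its two divisions, or half its reducing activity. As a rough estimate, we would expect a loss of zero to 15% at this dose and duration. Even 15% would leave RGS2 accounting for a drop of about 40%.

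Could the drug simply dim the light? At about 2 μM, it absorbs almost none of the blue emission across a shallow well. Direct interference would also appear at the first reading, whereas slower growth gives curves that start together and spread apart.

So we would read the result as good evidence that induced RGS2 restrains 92.1 growth, with about half the viable-cell signal at 72 hours. Doxycycline alone is unlikely to explain it. We can go ahead, adding parental or empty-vector cells with and without doxycycline to measure its small share. The assay won't tell us whether the cells divide more slowly or some die.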